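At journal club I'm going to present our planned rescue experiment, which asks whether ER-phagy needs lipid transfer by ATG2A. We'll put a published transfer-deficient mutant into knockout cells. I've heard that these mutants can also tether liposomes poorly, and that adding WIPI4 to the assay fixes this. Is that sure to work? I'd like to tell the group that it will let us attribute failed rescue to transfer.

No. WIPI4 improves tethering and transfer by wild-type ATG2A, but it hasn't been established that it restores these mutants. Do expect an in vitro tethering defect, and measure yours against wild type, following absorbance at 405 nm and NBD dequenching together. If both are low, check protein quality, then try 100 nM WIPI4 with each protein. Tell the group that failed rescue will support a transfer requirement if tethering matches wild type, transfer stays lost, and expression and localisation are normal. Until then, put "a tethering defect cannot be excluded" on the slide.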